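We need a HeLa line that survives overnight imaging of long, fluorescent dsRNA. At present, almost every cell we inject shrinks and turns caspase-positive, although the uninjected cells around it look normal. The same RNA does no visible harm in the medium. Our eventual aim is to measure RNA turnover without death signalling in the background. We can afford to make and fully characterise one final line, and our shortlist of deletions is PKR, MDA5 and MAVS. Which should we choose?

Your leading candidate should be a PKR and TRIF double knockout. Your shortlist assumes that injected RNA is sensed only in the cytosol, but full, rapid killing in HeLa also depends on TRIF and endosomal acidification. Short-lived cFLIP normally prevents this signal from unleashing caspase 8. Once PKR arrests translation, cFLIP decays and the signal turns lethal. RNA in the medium leaves that protection intact, and normal neighbours reveal nothing about an injected cell's endosomes.

Check this in edited pools before committing, giving step 4 priority.

1. Inject parental cells and cells lacking PKR, TRIF, both, or MAVS. Follow individuals from 3 to 24 hours, because a late snapshot can conceal partial rescue. Expect some protection without TRIF, full protection from the double deletion, and little without MAVS.
2. Pretreat parental cells for six hours with 20 µM chloroquine, and another dish with 20 mM ammonium chloride, then inject. Stain for G3BP1 and TIAR. Protection with stress granules intact argues that PKR activation was preserved.
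3. Set up each stimulus independently. Poly I:C at 5 µg/ml in the medium should give nuclear IRF-3 without granules. For PKR, express a gyrase B–PKR fusion in PKR knockouts and add 10 nM coumermycin, alongside a kinase-dead control. Expect to lose about half, and increase the dose to verify a plateau.
4. Apply both stimuli to the fusion line, alongside each alone. With S as the surviving fraction, S(both) < S(poly I:C) × S(coumermycin) suggests synergy. It should vanish without TRIF.
5. Blot both cFLIP isoforms and cleaved caspase 8. Cycloheximide or cFLIP knockdown should make external poly I:C harmful, while extra cFLIP should partly rescue the combined treatment.
6. Delete TLR3 to confirm the receptor, since TRIF loss and these nonspecific drugs implicate it only indirectly.

How injected RNA would enter endosomes is unknown, so check your label's location before interpreting its turnover as wholly cytosolic.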